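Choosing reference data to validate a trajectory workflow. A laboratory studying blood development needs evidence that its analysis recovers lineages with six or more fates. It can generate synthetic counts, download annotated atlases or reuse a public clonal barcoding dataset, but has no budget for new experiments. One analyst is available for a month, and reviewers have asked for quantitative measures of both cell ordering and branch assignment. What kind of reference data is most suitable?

The public clonal barcoding dataset is the best primary reference, supplemented by a small set of simulations. Barcodes provide evidence of fate that is independent of expression, but they do not give each cell's exact position in time, so simulations are needed to score ordering precisely.

A natural choice is the LARRY mouse hematopoiesis dataset from Weinreb and colleagues (2020), whose in vitro arm covers days 2, 4 and 6 and more than six fates. Run the workflow blind to barcodes, then compare predicted fate probabilities for early cells with the observed fates of their later clonal relatives. Report performance per fate, with confidence intervals bootstrapped over clones. Count usable clones first, because rare fates may have too few to score. Sister cells can also adopt different fates, and expression predicts fate only partly, so include a simple baseline such as nearest neighbor prediction. Sampling day provides a coarse check on ordering.

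For simulations, use dyngen or PROSSTT to generate trees with six, eight and ten fates, a constant number of cells per branch (about 5,000 in total at eight fates), two noise levels and five seeds. Match depth and sparsity to the laboratory's data. Be cautious with Splatter's paths mode at this many fates, since new branches can fold back near earlier ones and make a sound workflow look poor. With any simulator, check that cells rarely have nearest neighbors on non-adjacent branches, report overlapping trees separately, and repeat a subset with a second simulator. Score ordering by Spearman correlation within each lineage, and branch assignment by adjusted Rand index and F1 per branch.

Annotated atlases are the weakest evidence here, because their labels usually come from the same expression data and make validation partly circular. One is still useful for checking marker order if the laboratory studies human cells or a tissue that the barcoding data represent poorly. If too few fates have adequate clones, let simulations carry the claim about six or more and state that limit.

Allow one week for preparation and fixing parameters, two for running the workflow alongside one or two established methods, and one for writing. Keep any clones used for tuning out of the final evaluation.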